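An antibacterial screen is meant to sort compounds worth pursuing from those to discard. With plant flavonols, it can discard the wrong ones. Staphylococcus aureus may be held back at a middling concentration and grow at a higher one, possibly because the compound clumps. The general difficulty is that a disappointing response can mean too much material as well as too little.

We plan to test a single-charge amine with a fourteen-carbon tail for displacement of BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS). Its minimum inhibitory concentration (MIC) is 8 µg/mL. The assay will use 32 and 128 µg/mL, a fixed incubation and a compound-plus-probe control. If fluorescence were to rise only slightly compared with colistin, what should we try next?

Both doses are heavy loadings of a molecule inclined to associate, and association can hide an effect that is obvious in a more dilute sample. Like the flavonol screen, this plan could be looking entirely above the useful window. We would then dismiss a good binder and blame its single charge. The resemblance is one of pattern, for here the loss is probably optical: displaced probe collects in micelles made of amine and LPS, and quenches itself.

The next experiment should go lower. Monocationic amphiphiles can produce a sizeable response at one quarter of the MIC, while their signal can decline from about twice the MIC, even below their own critical micelle concentration. A normal LPS-free control does not exclude this.

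Run 1, 2, 4 and 8 µg/mL beside the original doses, keeping LPS, probe, buffer and incubation unchanged. If the lower doses are brighter beyond replicate error, report the high ones as suspected quenching and judge binding from the ascending part alone.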